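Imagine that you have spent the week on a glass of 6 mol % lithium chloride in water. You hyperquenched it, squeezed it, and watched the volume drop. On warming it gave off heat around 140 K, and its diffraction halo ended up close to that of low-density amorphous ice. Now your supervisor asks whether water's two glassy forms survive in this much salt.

You cannot tell yet, because a salty glass that merely softens and expands does all those things. So count glass transitions. Pressure-anneal, scan just through the exotherm, anneal near 128 K, cool, and scan again. Two distinct transitions support two forms. One large, shared transition near 140 K, like a concentrated solution's, points to relaxation. Seeing it in the second scan is insufficient: the dense glass must have lost its lower transition, near 120 K. Findings vary among laboratories, so test your reading with diffraction during warming, expecting steady drift for relaxation.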